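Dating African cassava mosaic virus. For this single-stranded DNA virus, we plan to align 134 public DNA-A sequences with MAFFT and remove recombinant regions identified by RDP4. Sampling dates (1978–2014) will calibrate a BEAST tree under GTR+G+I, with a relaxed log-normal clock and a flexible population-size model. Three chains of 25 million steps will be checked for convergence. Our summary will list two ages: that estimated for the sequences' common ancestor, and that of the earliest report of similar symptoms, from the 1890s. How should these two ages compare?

The calibration spans 36 years, whereas reaching the 1890s requires going back about 120 years from the latest sample. Short-term begomovirus rates are roughly 0.001 substitutions per site per year. If the deepest lineages differ by an illustrative 10% after recombinant regions are removed, each has accumulated about 5%, representing only around 50 years. Reaching the 1890s would require less than half that rate.

A bias of that size is plausible. Recent samples contain mildly deleterious changes that selection later removes, while rapidly changing sites saturate on deeper branches. Both make old events appear too young, and neither a relaxed clock nor converged chains corrects this.

The two ages also describe different events. The tree dates the ancestor of the sampled lineages, which can be recent if epidemics replaced older ones. The early symptoms could have come from an extinct lineage or another cassava mosaic virus.

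The estimated ancestor will therefore probably be decades younger than the 1890s report, roughly mid-twentieth century. It should be presented as the ancestor of sampled DNA-A diversity, without implying that it dates the disease or contradicts the report. Date randomisation would test for temporal signal, and authenticated herbarium sequences would test the extrapolation.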